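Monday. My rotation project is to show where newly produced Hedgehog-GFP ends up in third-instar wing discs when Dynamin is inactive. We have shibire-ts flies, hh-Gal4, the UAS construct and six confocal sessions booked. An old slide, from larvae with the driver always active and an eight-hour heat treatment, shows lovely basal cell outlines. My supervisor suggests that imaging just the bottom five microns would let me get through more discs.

Before I copy those settings, what was in that tissue when the heat went on? It already held a whole gradient. The outlines could be redistributed old protein or the result of a larger dose. If expression starts with the block, I should expect discrete puncta, favouring the apical side with some basolateral, and no basal membrane buildup. The bottom five microns would miss much of my signal.

So the cross comes first. I need Gal80ts alongside shibire-ts, plus wild-type Dynamin and a red marker in the producing cells. Moving larvae from 18°C to 32°C will then throw both switches. I'll collect at 8 and 24 hours, with uninduced, unblocked and always-expressing controls, and keep fixative ready because cooling on the bench may restart uptake.

At the microscope I'll cover the entire depth and lumen in 0.5 µm steps. XZ projections will decide which planes I show, probably apical and subapical ones. Peripodial cells may express the construct, so I'll identify that layer separately.

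For detection, I'll adjust intensity and size cutoffs until uninduced discs give hardly any particles, trying 0.03 µm³ as the minimum volume. Each particle gets its shortest 3D distance to the red source. I'll divide each disc's histogram by its own total before averaging, then compare per-disc medians, 90th percentiles and fractions inside the roughly 8 µm high-Patched stripe.

Dots needn't be endosomes. Orthogonal views with phalloidin and Patched should put almost all of them at cell surfaces, with no cytoplasmic Patched-positive ones. Continuous basal outlines would send me looking for expression before the shift.

The apical preference is a qualitative observation resting on little material, so I'll inspect it disc by disc. My write-up will say that the protein is tagged and driven, that fixation may remove basal protrusions, and that location does not establish route.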